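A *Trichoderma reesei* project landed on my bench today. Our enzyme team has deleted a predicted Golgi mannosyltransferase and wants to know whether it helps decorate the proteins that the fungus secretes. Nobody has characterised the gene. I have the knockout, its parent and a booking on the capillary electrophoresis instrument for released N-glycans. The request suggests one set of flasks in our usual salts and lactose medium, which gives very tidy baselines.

A knockout can only remove a glycan that the parent is making, and I do not know when this gene is used. *Aspergillus fumigatus* is the warning here. Its Och1-dependent glycans appear in Sabouraud broth but are undetectable in minimal medium, where wild type and mutant look alike. A tidy baseline could cost me the whole signal. That knowledge comes from one strain background and the inducing ingredient is unknown, so for *Trichoderma* I need a pilot.

1. I will request a third strain, with the gene returned to the knockout under a constitutive promoter such as gpdA. This positive control may exceed natural levels.
2. I will grow all three at our normal temperature and harvest time in the lactose medium and several others. One will be Sabouraud, containing 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre at pH 5.6. I will avoid yeast extract because it brings mannoproteins.
3. Each medium will come from a single batch, and a sterile portion will go through the entire workup.
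4. I will release glycans from total secreted protein, since a single cellulase might show no change.
5. I will run Man5GlcNAc2 to Man9GlcNAc2 standards and search for additional peaks, including those far beyond Man9.
6. Comparing strains within each medium, I will assign a peak to the enzyme only if it occurs in the parent, is missing from knockout and blank, and returns on complementation.
7. I will confirm those peaks by mass spectrometry and mannosidase digestion, because migration cannot establish composition or linkage.

Extra peaks confined to the constitutive strain would indicate a working enzyme that my conditions probably fail to induce, and I would widen the media search. If nothing differs anywhere, I will measure expression and consider redundant enzymes before reporting that the gene has no role.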